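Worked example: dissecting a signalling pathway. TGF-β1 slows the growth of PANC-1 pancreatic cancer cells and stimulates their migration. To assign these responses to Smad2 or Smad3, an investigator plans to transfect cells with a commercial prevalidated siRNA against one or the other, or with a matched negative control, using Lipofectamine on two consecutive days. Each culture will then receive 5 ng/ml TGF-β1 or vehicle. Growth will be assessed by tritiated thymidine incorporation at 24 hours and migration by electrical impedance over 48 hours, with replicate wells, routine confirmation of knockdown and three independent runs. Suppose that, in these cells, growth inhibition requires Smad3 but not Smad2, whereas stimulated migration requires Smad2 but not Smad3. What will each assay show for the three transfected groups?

Let's begin with what each instrument sees. Thymidine incorporation reports DNA synthesis during the pulse. Impedance, in the usual migration format, reports cells that have crossed a porous membrane and covered electrodes underneath, so it also responds to their spreading and division.

Could growth then masquerade as migration? PANC-1 cells double in roughly two days, so if TGF-β1 trims growth by a fifth to a half, we expect only about 15 to 30% fewer cells by 48 hours, and much less difference early. With no migratory response at all, we would see a treated curve near or slightly below vehicle. Removing Smad3 would lift that growth penalty, but would not by itself push the curve above vehicle. Spreading could add some signal, but only from cells that have already crossed, so it is unlikely to reverse the pattern.

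We should also ask whether knockdown lasts. Two transfections usually suppress the protein for several days in cells dividing this slowly, which covers both assays. Residual protein may leave a small response, and the knockdown check helps us interpret that.

So, comparing each group with its own vehicle, we expect control siRNA cells to show reduced thymidine incorporation and a faster impedance rise with TGF-β1. Smad2 knockdown cells will retain the fall in thymidine incorporation but lose most or all of the stimulated migration, while still migrating basally. Smad3 knockdown cells will lose most or all of the growth inhibition but retain the stimulated migration.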